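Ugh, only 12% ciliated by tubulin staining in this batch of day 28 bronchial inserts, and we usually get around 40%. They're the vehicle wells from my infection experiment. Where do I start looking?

Start by comparing them with untreated inserts from the same batch, ideally checking beating live.

- If all are poorly ciliated, differentiation is the likeliest problem. Check donor, passage, medium lots, retinoic acid age and leaks after airlift. Restart with earlier cells and fresh, light-protected supplements, and give any spares another week or two.
- If only vehicle wells are low, suspect the solvent or handling. Keep DMSO at or below 0.1%, wash gently and remove apical liquid promptly.
- If beating looks normal, suspect staining or imaging. Wash off mucus before fixing, capture the whole apical surface and stain an old good insert alongside.

Without spares, check pre-infection images and stain for FOXJ1, since plentiful positive nuclei suggest lost or immature cilia. If 12% is real, comparisons within the batch may hold, but repeat before pooling, as ciliation can affect infection.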